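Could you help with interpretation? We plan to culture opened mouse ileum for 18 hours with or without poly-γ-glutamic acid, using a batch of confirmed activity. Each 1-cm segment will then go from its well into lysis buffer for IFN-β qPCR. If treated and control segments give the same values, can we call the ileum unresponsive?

Most people would suspect a dud agonist, but yours is known to work. I'd look at the transfer, where only what holds together gets sampled. Whenever recovery depends on staying attached, the interesting material can be exactly what goes missing. Zinc-induced bundles of the protein vimentin are plain by light microscopy yet scarce on electron microscope grids, probably because they stick poorly or wash off.

Your forceps are similarly selective. Ileum sheds villi overnight, and these can carry the entire detectable response. The remaining wall still supplies good RNA and reference signals, so a false negative would look convincing.

You could therefore conclude only that the wall showed no change. Collect the medium and rinses with a wide-bore tip, try about 500 × g for five minutes at 4 °C, and lyse the pellet immediately as a separate sample. Within each mouse, match treated and control segments for Peyer's patches, since villi from patch-bearing segments can respond more strongly.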